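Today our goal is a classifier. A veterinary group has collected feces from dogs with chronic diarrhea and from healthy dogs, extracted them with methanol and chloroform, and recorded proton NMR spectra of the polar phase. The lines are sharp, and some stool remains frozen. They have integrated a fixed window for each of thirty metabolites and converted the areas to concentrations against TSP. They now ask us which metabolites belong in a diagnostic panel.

Before you train anything, ask what those areas contain. Each is the true peak area plus mean background height times window width. These extracts can retain a broad signal at 1–5 ppm, probably from macromolecules, however sharp the lines look. If it varies with disease, your classifier learns the background and credits a metabolite. Normalizing cannot remove an added error.

So overlay the spectra at equal scale and see whether the valleys fan apart. If they do, preferably prepare fecal water from every dog and spin it through 3 kDa filters, rinsed ten times, at 14,000 × g for 30 minutes at 4 °C.

If you cannot filter everything, filter matched aliquots from both groups. In each unfiltered spectrum, subtract from every point the lowest value within 175 Hz on either side, then subtract the mean of the result's signal-free first sixteenth. Try other widths, and give all dogs the one best matching the filtered baselines. Exclude water and reintegrate.

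Only then select your panel. Evidence for accuracy is thin, so verify the chosen metabolites by standard addition.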